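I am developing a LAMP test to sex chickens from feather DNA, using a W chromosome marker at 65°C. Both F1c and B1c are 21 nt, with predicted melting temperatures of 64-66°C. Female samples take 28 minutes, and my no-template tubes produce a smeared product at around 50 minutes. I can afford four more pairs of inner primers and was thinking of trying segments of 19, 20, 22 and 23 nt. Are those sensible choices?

Smeared products in empty reactions often grow from interacting inner primers, and shorter primers may interact less. Your proposed lengths are so close together that they could miss the improvement.

Instead, remove bases from the 5′ ends of both F1c and B1c, making pairs at about 17, 15-16, 14 and 12 nt (segment Tm roughly 57, 52, 47 and 40°C). Change nothing else. Run all four with replicate positives and blanks for 90 minutes, since the optimum differs between assays. Among those whose worst blank is cleanest, pick the fastest.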